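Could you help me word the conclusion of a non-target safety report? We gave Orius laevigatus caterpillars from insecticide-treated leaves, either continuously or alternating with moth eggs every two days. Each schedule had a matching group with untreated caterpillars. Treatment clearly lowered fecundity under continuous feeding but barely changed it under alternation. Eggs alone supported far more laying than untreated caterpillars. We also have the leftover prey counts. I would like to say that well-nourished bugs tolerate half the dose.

Work out the dose before claiming tolerance, because it is probably far below half. Bugs coming off moth eggs can largely pass up inferior prey for two days, whereas those confined to caterpillars stay hungry and keep attacking.

First, turn your leftover counts into larvae eaten per living predator per caterpillar period. Correct for escapes and background deaths using dishes without predators, running some now if necessary.

Next, divide the alternating value by the continuous value to get r. Relative intake is r × f, where f, the share of time on caterpillars, is 0.5. An r around 0.3 would put exposure near 15%. That expectation has narrow support, so use your own ratio. Inspect carcasses too, since kills track dose only if larvae are eaten equally completely.

If intake fell that far, report that the weaker effect accompanied much lower consumption and may reflect avoidance. Showing tolerance would require comparing the diets at matched ingested doses. Keep continuous feeding as your worst case, and do not present alternation as a guarantee of safety.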